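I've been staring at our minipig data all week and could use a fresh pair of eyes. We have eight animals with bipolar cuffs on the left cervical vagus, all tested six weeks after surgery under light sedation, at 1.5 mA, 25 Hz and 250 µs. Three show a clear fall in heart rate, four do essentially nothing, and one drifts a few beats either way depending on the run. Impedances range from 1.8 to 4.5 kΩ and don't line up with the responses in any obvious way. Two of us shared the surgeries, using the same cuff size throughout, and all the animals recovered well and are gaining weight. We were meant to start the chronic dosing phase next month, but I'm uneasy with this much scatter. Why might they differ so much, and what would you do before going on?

My best bet is that 1.5 mA sits near the cardiac fibre threshold, so small differences between implants decide who responds. That is common, especially on the left, and your impedances are plausible but say little about recruitment. I'd consider these causes, in order:

1. Cuff fit, fibrosis and orientation differ. Pig cardiac fascicles are clustered, so their distance from the contacts matters. More current or wider pulses should rescue these animals.
2. Sedation and autonomic state differ, which could explain your drifter. Alpha-2 agonists and opioids raise vagal tone, while ketamine and anticholinergics can mask slowing. Standardize drugs and timing, or test awake in a sling.
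3. A cuff has slipped, surrounds the wrong structure or has injured the nerve. Good general health doesn't exclude this, and it may require revision.

The quickest discriminator is one recruitment session per animal, with ECG and laryngeal EMG. Step from 0.25 mA towards 3 mA, or higher if tolerated and within the cuff's charge limit, using 20-second trains and two-minute rests. Repeat three times, then try 500 µs and reversed polarity. Stop for heart block, marked bradycardia or breathing difficulty. Confirm that the stimulator has enough voltage, since 3 mA into 4.5 kΩ needs at least 13.5 V.

A low-threshold laryngeal response with bradycardia at higher current means simple underdosing. Normal EMG without bradycardia points to contact orientation or autonomic state. Absent or very high-threshold EMG suggests displacement or injury, so get ultrasound and radiographs. Also sort the results by surgeon and baseline heart rate, which costs nothing.

I'd then dose each pig relative to its own threshold, defined as perhaps a 5% fall in heart rate, and recheck every few weeks. If some have good EMG but never slow, they may still suit a study with a noncardiac endpoint. I'd keep next month's start for every animal with confirmed nerve activation.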